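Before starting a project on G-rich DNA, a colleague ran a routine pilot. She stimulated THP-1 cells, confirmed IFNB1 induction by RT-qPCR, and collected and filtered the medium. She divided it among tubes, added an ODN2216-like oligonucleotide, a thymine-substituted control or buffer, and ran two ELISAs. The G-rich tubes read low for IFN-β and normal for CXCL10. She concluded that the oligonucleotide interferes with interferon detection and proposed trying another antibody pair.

Her reading is reasonable, and she should proceed. Low interferon with abundant mRNA and normal CXCL10 calls for translation measurements when G-rich DNA has been transfected into living monocytes. In that setting, CXCL10 can escape a global shutdown and make badly stressed cells seem healthy.

Here the oligonucleotide went into filtered medium after the cells were gone. Every tube began with the same finished protein, so altered translation cannot explain the difference. Polysome profiles or puromycin labeling would add nothing.

She should add a known amount of recombinant IFN-β to medium containing each oligonucleotide or buffer. Percent recovery is the spiked reading minus the unspiked reading, divided by the amount added and multiplied by 100. She should then test serial dilutions, since interference often eases as the interfering substance is diluted. Finally, she should repeat both checks with the second antibody pair and adopt conditions that give comparable recovery across groups, with dilution-corrected concentrations that agree.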